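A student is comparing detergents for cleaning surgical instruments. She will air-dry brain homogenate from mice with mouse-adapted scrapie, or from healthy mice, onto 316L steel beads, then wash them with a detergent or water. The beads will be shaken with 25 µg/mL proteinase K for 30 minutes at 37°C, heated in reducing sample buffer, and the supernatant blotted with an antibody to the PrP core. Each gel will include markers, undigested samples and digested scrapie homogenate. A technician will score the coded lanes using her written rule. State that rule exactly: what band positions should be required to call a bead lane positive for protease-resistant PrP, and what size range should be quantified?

In homogenate, proteinase K destroys normal PrP and trims the amino terminus of scrapie PrP, leaving three bands at roughly 19 to 30 kDa. The obvious rule would require that downward shift. Here, though, the enzyme acts on material dried onto steel, and the protein is eluted only afterward.

Adsorption and drying could shield the cleavage sites, so scrapie PrP may survive with its amino terminus intact and run at up to about 35 kDa. The digested homogenate shows that the enzyme works in solution, but cannot show what it does on a bead. Requiring the shift could therefore score contaminated beads as clean and flatter a detergent. I consider that a real risk, though I am unsure how much would remain untrimmed.

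Could normal PrP be shielded too? It could, but her healthy brain beads test exactly that, provided they receive the same wash and digestion. The core antibody will recognize both full-length and trimmed forms, so detection is no obstacle, and coding handles scoring bias.

I would write the rule this way: "Call a digested bead lane positive if it shows PrP bands anywhere from about 17 to 37 kDa above the background of identically treated healthy brain beads, whether at truncated positions, full-length positions or both. Do not require a downward shift or all three bands. Quantify the total background-subtracted signal across 17 to 37 kDa. If the matched healthy beads retain PrP bands, report that condition as inconclusive." The technician can record intensities while blind, with the control comparison applied after decoding.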